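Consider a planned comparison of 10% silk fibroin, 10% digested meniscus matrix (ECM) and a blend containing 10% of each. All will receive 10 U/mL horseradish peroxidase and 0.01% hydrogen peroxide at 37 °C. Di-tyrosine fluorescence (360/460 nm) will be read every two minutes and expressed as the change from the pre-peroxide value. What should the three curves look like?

Every curve depends on a baseline that includes the material's native fluorescence. When such light is treated as if it belonged to the target, the arithmetic misleads. Faintly labelled adrenal cells, for example, show deceptively small calcium responses, probably because their own glow dominates the resting value used as a divisor.

Here the native light comes from ECM, and it has the further property of changing. Expect silk to rise, but ECM to go negative, falling for about ten minutes before climbing slightly. The blend should rise, although silk may conceal the same loss. One might wrongly conclude that ECM forms no di-tyrosine.

Apart from a slight drift, the fall needs both reagents and grows with peroxide dose, so a no-peroxide control misses this reaction-driven loss just as the starting value does. Instead, find when the averaged ECM-only trace bottoms out, zero those wells there, and state the drop separately. Crosslinking during the dip cannot be resolved. Add this curve to the silk curve and compare the total with the blend. Expect the blend to run slightly higher, which may reflect additional crosslinks or a smaller dip.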